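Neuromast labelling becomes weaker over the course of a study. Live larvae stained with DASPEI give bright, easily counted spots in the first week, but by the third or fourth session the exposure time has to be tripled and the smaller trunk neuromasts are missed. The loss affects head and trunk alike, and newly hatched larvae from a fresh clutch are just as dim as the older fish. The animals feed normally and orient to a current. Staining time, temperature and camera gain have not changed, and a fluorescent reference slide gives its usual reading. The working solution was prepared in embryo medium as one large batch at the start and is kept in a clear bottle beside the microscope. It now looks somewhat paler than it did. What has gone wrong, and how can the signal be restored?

The DASPEI working solution has almost certainly degraded. The dye is light sensitive, and weeks in a clear bottle at room temperature would explain both the paler colour and the weaker signal. Dim staining in a fresh clutch argues against age or damage from repeated sessions, and the reference slide clears the microscope.

Replace the batch and change how you store it:

- Make a concentrated stock from powder, for example 1 mg/ml in distilled water, and check that it has fully dissolved. Freeze single-use aliquots at −20 °C, protected from light.
- Dilute into embryo medium on the day, to your original concentration. A usual recipe for larvae is 0.005% (a 1 in 20 dilution of that stock) for 15 minutes.
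- Wrap the tube in foil, cover the dish during staining and discard leftovers after each session.
- Rinse twice and image promptly, staining in small batches so that every larva waits about the same time.

To confirm the cause, split one clutch between the old and fresh solutions and image both at your first-week exposure. Fresh dye should bring back the small trunk neuromasts straight away. Topping up the old bottle or staining for longer would leave you with an unknown dose.

If both groups are dim, repeat with newly made embryo medium, checking its pH, and then try a new vial of powder. FM1-43 at about 3 µM for 30 to 45 seconds is a good fallback and an independent check that the hair cells are functioning.

Treat counts from the dim sessions as underestimates and repeat them where possible, because the missed neuromasts could look like a real loss over time. Intensities from those sessions are not comparable with the first week either. From now on, photograph a few untreated larvae at fixed settings at the start of each session, which will reveal a failing stain that the reference slide cannot.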